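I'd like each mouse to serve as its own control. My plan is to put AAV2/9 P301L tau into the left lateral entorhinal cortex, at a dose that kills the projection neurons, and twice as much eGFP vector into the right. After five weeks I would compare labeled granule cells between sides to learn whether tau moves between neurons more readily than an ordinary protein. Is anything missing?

You need eGFP inside the dying pathway. Once tau destroys these axons, a reporter injected with it also shows up in scattered granule cells. On your right side, eGFP will sit in intact axons and stay there despite the doubled dose. Pairing the hemispheres therefore confounds the protein with the damage.

Add animals that receive the tau and eGFP vectors mixed at one site, and score both proteins and terminal loss at five weeks. If their granule cells contain eGFP, report the tau labeling without counting it as evidence of tau-specific movement.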